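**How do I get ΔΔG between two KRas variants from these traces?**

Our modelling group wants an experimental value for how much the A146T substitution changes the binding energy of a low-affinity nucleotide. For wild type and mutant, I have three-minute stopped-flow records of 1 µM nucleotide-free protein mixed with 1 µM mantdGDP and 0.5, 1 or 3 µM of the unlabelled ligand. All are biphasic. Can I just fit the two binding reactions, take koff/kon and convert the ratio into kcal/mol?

**Best answer**

The conversion is ΔΔG = RT ln(Kd,mutant/Kd,wild type), but first find out whether either protein is biphasic without your ligand.

Nucleotide-free KRas can behave as if 20–30% is temporarily unable to bind. A two-reaction fit assigns that late signal to the ligand. With a quarter unavailable and excess ligands competing equally, the on-rate would be about 1.7 times too high, which alone is worth 0.3 kcal/mol. If conversion is slower than replacement, the off-rate should also be too low, shrinking Kd further. Your preparations may differ, so the errors need not cancel.

Do the following for each variant.

1. Record three minutes with 1 µM protein and 1 µM probe only, matching the batch and millimolar Mg²⁺.
2. Fit that trace to numerically integrated one-step binding. Only a rise beyond the natural hyperbolic tail counts, and a good double-exponential fit is no evidence.
3. Set up P + M ⇌ PM and P + C ⇌ PC for competent protein P, probe M and ligand C. If the control has an extra rise, add N ⇌ P, where N cannot bind, with forward rate ka and reverse rate kb.
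4. Initialise the protein at equilibrium, with fraction f = ka/(ka + kb) as P. Let f float from 0.75 and the on-rates from 5 µM⁻¹ s⁻¹. Lock the probe's off-rate near 10⁻⁴ s⁻¹.
5. Fit the control and competition records jointly to offset + scale × [PM], and check that one parameter set reproduces them all.
6. If conversion and replacement overlap in time, confirm the off-rate by displacing prebound ligand with saturating probe.
7. Calculate Kd = koff,C/kon,C, then ΔΔG using RT = 0.593 kcal/mol at 25 °C.

The non-binding state comes from fitting, and these biases haven't been measured directly. Calculate ΔΔG under both models to see how much it matters for your pair.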